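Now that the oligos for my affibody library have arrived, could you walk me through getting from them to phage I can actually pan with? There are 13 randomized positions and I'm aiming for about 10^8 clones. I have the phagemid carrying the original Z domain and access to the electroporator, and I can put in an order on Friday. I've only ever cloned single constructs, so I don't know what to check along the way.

I'd use restriction cloning, piloted before scaling up. On Friday, order flanking primers, proofreading polymerase, restriction enzymes, ligase, electrocompetent TG1, helper phage and large plates.

- Assemble the insert with about 15 PCR cycles to limit bias. Digest and gel-purify insert and vector, ideally a stop-codon version so parental Z can't display.
- Pilot a 3:1 insert-to-vector ligation, aiming for vector-only background below 5%.
- Scale to roughly 2 to 5 µg, desalt, and do 10 to 20 electroporations.
- Recover for an hour, then plate on antibiotic with 2% glucose, counting dilutions for library size.
- Sequence 24 clones, expecting mostly intact, unique inserts. Scrape and freeze in glycerol.
- Grow at least 10^9 cells to OD 0.5, add tenfold excess helper, then grow overnight at 30°C with both antibiotics, without glucose. Rescue parental Z separately as a control.
- PEG-precipitate and titer, expecting 10^12 to 10^13 cfu/mL.

If you use gene 3-deleted helper and only the library titers several logs low, harmful variants may be reinfecting cells through F pili. Try electroporating the purified plasmid pool into F-negative cells (DH5alpha) already carrying that helper, aiming for at least threefold library coverage.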